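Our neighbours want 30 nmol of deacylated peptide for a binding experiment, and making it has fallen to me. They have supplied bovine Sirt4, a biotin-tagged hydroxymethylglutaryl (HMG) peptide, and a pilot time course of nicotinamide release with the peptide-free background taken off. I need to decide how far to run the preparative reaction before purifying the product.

Stopping at 30 nmol of nicotinamide would probably leave me only about 12 nmol. Sirt4 accepts HMG peptide readily, yet that peptide also drives NAD⁺ hydrolysis that removes nothing, and a background tube without it misses this. Using product = f × nicotinamide, with f tentatively 0.4, I should aim for 75 nmol, plus an allowance for purification losses. That fraction is uncertain for this enzyme and sequence, so I will quantify deacylated peptide in an aliquot by LC-MS against standards before stopping the batch.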